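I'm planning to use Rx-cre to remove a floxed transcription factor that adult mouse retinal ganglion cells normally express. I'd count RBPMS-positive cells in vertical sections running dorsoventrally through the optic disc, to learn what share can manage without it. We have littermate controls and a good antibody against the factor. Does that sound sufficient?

Plan for uneven deletion. With floxed Nfia, Rx-cre removes the protein completely from large nasal territories, which your plane misses, while AII amacrine cells remaining elsewhere still express it. That pattern, from one colony, may not extend to your gene.

Co-stain oriented wholemounts for RBPMS and your factor, then compare nasal, dorsal and ventral double-positive densities as fractions of matching control regions. If nasal is lowest, first try counting protein-depleted nasal fields separately against equivalent control positions. Whatever the pattern, record each eye's nasal side and check survivors for the factor before interpreting them.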